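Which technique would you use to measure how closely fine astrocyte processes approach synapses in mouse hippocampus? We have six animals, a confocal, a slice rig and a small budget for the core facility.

I'd use serial section electron microscopy, because astrocyte leaflets and their gaps to synapses measure tens of nanometres, well below confocal resolution.

Perfuse with about 2% paraformaldehyde and 2.5% glutaraldehyde, and have the core cut short ribbons of 50 to 70 nm sections from CA1 stratum radiatum. Measure the shortest distance from cleft edge to astrocyte membrane, and the fraction of perimeter contacted, in roughly 30 to 50 synapses per mouse. Work blind and treat animals as replicates. Chemical fixation shrinks extracellular space, so distances are best used comparatively.

If money is tight, single sections give a cheaper estimate, while expansion microscopy on your confocal is better for identifying proteins. Before committing animals, check public hippocampal EM volumes, which may already answer a descriptive question.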